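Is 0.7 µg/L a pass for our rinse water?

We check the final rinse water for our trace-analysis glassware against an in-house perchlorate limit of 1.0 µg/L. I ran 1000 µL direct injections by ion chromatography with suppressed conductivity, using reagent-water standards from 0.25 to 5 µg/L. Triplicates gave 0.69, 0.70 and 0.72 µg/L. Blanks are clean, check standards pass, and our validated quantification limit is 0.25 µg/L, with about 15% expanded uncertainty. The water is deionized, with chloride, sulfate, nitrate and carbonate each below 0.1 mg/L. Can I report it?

Best answer: The usual approach is to read the peak area off the reagent-water curve, and its weakness is that it assumes samples behave like standards. That assumption can fail in tap or well water. Tens of milligrams per litre of chloride and sulfate create a large peak, and perchlorate is distorted on its tail. Results near 1 µg/L may then be a third to a half too low, especially with big injections, and a precise 0.7 could conceal an exceedance.

Your major anions are all below 0.1 mg/L, however. There is no substantial tail, and your sample is essentially the same matrix as your standards. The ordinary calibration applies.

Average the triplicates and report 0.70 ± 0.11 µg/L. The upper end is about 0.81 µg/L, so the water passes. Keep your loop, and use neither cleanup cartridges nor a recovery correction.

Findings on the bias in mineral-containing water vary among labs. If you later test the tap supply, check it by spiking similar perchlorate-free water at 1 µg/L and looking for 85–115% recovery.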